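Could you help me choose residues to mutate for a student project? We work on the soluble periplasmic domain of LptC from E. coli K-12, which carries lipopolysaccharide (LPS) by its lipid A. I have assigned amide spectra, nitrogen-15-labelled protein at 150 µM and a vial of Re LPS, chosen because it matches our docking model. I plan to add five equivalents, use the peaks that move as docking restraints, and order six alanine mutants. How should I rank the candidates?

Peaks move only when protein meets accessible ligand. Rough Re LPS disperses poorly and may yield no restraints, even in detergent. Collect yours with smooth LPS, whose O-antigen improves dispersal while lipid A does the binding.

Titrate without detergent from 0.1 to about 0.8 mg/mL, expecting small shifts without saturation. Before each addition, compare intensities with LPS-free values, because some proteins lose whole domains' signals at 0.2–0.5 mg/mL, probably on micelles. Such losses cannot rank residues. Choose shifted residues that cluster structurally. This approach rests on one transport system, so treat your mutants as its check.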